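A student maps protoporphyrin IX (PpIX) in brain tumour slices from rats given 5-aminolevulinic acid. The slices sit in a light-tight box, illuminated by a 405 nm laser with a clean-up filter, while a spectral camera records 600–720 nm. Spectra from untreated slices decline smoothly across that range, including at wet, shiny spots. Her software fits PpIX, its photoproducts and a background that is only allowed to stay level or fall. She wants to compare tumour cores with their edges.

**1. When would that background rule mislead her?**
It would mislead her under filtered white-lamp excitation. Leaked light can outweigh autofluorescence and tilt the background upward, which calls for a line whose slope can take either sign.

**2. Does that happen here?**
It does not. Her filtered laser supplies no broadband red light, and her blanks fall even where reflection is strongest.

**3. How should she proceed?**
She should keep her existing fit, accept PpIX wherever its amplitude exceeds its confidence half-width, and compare cores with edges as planned.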